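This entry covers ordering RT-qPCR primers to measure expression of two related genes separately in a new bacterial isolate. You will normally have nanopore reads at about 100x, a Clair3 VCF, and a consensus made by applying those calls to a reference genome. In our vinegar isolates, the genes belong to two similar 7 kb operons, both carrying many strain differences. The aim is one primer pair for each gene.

People usually place primers wherever the consensus distinguishes the genes and coverage is normal. However, that consensus retains the reference base at every missed SNP. Long, variant-rich duplicates can swap reads and suppress calls, leaving a primer mismatch that later resembles low expression.

1. Treat both operons as unresolved, because neither steady depth nor good calls nearby validates a binding site.
2. Examine allele fractions throughout both. Mixing beyond that in single-copy genes suggests misplaced reads, especially when one base belongs to the sister operon.
3. Run Medaka with the model for your basecaller, because it may restore missing SNPs. Support for this is narrow, so confirm them in the next step.
4. Derive each operon's sequence from reads reaching far into unique neighbouring DNA, or from a spanning assembly. This matters most, because the flanks establish each read's origin. Count the supporting reads.
5. Check that the mixtures have cleared, since any remaining could indicate extra copies or an impure culture.
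6. Design primers only from the resolved sequences, because specificity depends on the isolate's actual bases.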